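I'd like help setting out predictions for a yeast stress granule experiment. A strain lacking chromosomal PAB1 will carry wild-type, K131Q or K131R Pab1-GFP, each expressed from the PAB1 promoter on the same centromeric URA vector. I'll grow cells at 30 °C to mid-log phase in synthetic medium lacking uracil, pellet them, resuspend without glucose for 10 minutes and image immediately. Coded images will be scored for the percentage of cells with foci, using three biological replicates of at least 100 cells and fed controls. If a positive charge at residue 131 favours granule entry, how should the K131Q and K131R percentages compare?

Arginine keeps the positive charge at position 131 and cannot be acetylated, whereas glutamine is neutral and roughly mimics acetylated lysine. If charge favours entry, K131R should be recruited readily and K131Q less well. With chromosomal PAB1 gone, there is no untagged wild-type protein to mask the difference.

Centromeric plasmids vary somewhat in copy number between cells, which can affect how visible foci are. All three constructs share the vector, promoter and selection, though, so this should add scatter without favouring one variant. Pelleting and imaging are also shared, and the fed controls will reveal any foci present without starvation.

Wild type should resemble K131R if little of the lysine is acetylated during starvation, or fall between the mutants if a substantial fraction is. Fed cells should show mostly diffuse fluorescence. The hypothesis gives the direction of the difference, but not its size.

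After 10 minutes without glucose, K131Q should therefore give a lower percentage of cells with foci than K131R, with the expected order K131R ≥ wild type > K131Q.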